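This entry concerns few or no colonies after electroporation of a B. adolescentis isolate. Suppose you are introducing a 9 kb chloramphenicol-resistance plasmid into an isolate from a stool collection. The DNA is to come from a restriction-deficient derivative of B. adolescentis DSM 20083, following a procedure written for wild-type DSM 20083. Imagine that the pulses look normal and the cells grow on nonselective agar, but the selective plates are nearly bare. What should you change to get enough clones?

Most people would first add more of the same DNA or raise the voltage, assuming that a B. adolescentis donor has already dealt with restriction. That donor improves transformation of its own parent about 100- to 1,000-fold or more, but the benefit cannot be assumed for another isolate. A relative can even do harm: in B. longum, DSM 20219 transforms worse with plasmid from a restriction-deficient NCIMB 8809 derivative than with unmethylated plasmid. Change the DNA source first.

1. If a restriction-deficient derivative of your own isolate exists, prepare the plasmid there and use 250 ng per pulse. Otherwise, make unmethylated plasmid in dam⁻ dcm⁻ E. coli, such as JM110, as the first thing to try.

2. To decide whether the DSM 20083 donor is worth keeping, set its plasmid beside the unmethylated preparation and one from ordinary E. coli. Confirm on a gel that all are intact and equally concentrated.

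3. Grow a single culture anaerobically at 37°C in MRS with cysteine and 0.2 M sucrose. At an OD600 of 0.3–0.4, chill it, wash twice with cold 10% glycerol and concentrate 75-fold.

4. Set up three 100 µL aliquots per source, each with 1 µg of DNA, plus a no-DNA control. Leave them on ice for 15 minutes.

5. Pulse for 5 ms in 1 mm cuvettes. If your procedure says 1.5 kV/cm, that is unusually low and may mean 1.5 kV, so tune the voltage and then keep it the same for all sources.

6. Allow 2.5 hours of anaerobic recovery at 37°C in 0.9 mL of broth. Plate on 10 µg/mL chloramphenicol if that suppresses the untransformed isolate.

7. Switch to the clear winner, or the most convenient source in a tie. If all remain poor, try a small plasmid with the same replicon and marker. If that fails too, restriction is still possible, but recheck the pulse, selection and replicon first. If it works, those are sound, so go on to build a donor from your isolate by putting early stops in its restriction endonuclease genes, sparing the methyltransferase and specificity genes.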